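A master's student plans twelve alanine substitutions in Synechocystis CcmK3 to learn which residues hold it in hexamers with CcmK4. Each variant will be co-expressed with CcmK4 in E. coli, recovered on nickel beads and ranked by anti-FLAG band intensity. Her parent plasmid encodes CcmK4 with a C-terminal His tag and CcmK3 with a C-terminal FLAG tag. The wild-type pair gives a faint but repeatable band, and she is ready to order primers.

Question 1. Can this parent support her ranking?

It will do so poorly. With wild type already faint, mild and severe defects will both look blank. The faintness is partly built into the plasmid: C-terminally tagged CcmK4 appears to be proteolysed, and tagging both proteins at the same end weakens the partner signal. Every mutant would inherit these problems.

Question 2. What should she build first?

She should pair N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3, and run it beside a control co-expressing His-tagged and FLAG-tagged CcmK4. Mutagenesis can begin once she sees abundant, intact bait and a clear partner band, normally weaker than the control. A blank mutant lane is interpretable only if bait was recovered, because an aggregating partner can drag it out of solution.

Question 3. Could she reuse that design to map residues in another paralog pair?

She would need to check, because the preference comes from qualitative blots and has no established mechanism. She should co-express all four combinations of tag positions, include the bait-with-itself control, and mutate whichever parent gives intact, plentiful bait and the strongest partner signal.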